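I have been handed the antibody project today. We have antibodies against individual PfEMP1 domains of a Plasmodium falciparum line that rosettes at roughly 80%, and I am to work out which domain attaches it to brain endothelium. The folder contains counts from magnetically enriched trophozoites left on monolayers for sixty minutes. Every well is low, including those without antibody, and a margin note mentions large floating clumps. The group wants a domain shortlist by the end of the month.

I cannot map inhibition until I have binding to inhibit. Those clumps make sense, because purified rosetting cells aggregate with each other. Unpurified trophozoites would probably be shielded by their rosettes, which reform immediately after pipetting. Heparin would disperse them but might block adhesion too.

So I need the parasites lying on the endothelium before PfEMP1 appears. That means starting with unpurified rings.

I will seed fibronectin-coated eight-well slides at least 48 hours ahead, aiming above 70% confluence, and verify at least 60% rosetting in the preceding cycle. Each well gets 500 µL of synchronized rings at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium. They stay overnight at 37°C in 5% CO₂. Pilot smears will tell me whether growth is normal and when pigmented trophozoites appear.

The wash is my other big risk, since even a staining jar can strip these weakly held cells. I will take off the chambers and leave each slide face down on small supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Then I will fix for an hour in 2% glutaraldehyde and stain with Giemsa. Expecting scattered clusters, I will preselect at least ten fields and divide total infected cells by total mm², adding fields if needed.

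Binding and nonbinding nonrosetting controls need both starting stages and identical washes. This approach has thin support and mixed results elsewhere, so I will try our line both ways too. Immunostaining should confirm that bound cells carry the rosetting variant.

Only then can I shortlist domains. Overnight inhibition may distinguish them poorly, so I will also test whether each antibody reverses established adhesion within an hour, relative to a control antibody. My conclusions will apply to static binding only.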